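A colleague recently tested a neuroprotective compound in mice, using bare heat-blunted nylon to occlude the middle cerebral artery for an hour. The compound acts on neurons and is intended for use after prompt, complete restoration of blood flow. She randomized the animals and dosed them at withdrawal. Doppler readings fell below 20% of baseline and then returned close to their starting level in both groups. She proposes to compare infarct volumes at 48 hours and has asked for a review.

Her design suits her question, and she should go ahead. High spontaneous recovery is a difficulty when a treatment is supposed to improve flow by limiting thrombosis. In that setting, a bare filament leaves little deficit to correct, and a collagen coating can provide one. Her compound, however, is meant to protect neurons in tissue that has already been reperfused. Rapid return of flow is the condition she needs, and coating would undermine it by prolonging ischemia and possibly restricting drug delivery.

She should report each Doppler trace as a percentage of its preocclusion value to document comparable occlusion and reperfusion. Failed occlusions and perforations should be excluded under the same rules in both arms, and all deaths should be reported. A blinded assessor should measure infarcts, correct them for swelling and score neurological function. She can then present the group difference in infarct volume with its confidence interval. The similar flow traces support the fairness of that comparison and give her no reason to alter the filament.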